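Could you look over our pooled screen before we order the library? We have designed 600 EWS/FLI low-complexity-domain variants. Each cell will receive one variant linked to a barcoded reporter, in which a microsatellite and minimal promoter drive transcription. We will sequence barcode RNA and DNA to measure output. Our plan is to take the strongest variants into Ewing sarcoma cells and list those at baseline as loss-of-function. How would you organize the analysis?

Add a second reporter before you order, and put the entire library through both. A variant can look dead on an isolated repeat but reach wild-type output in the native promoter, with only partial function at endogenous genes. Following up your strongest hits would never recover it, however deeply you sequence.

Use about 1.6 kb of NR0B1 promoter, retaining its transcription start site and matching your repeat allele. Include repeat-free versions of each design, plus wild type, empty vector and an EWS-domain deletion with multiple barcodes.

Within each design, calculate F as RNA/DNA divided by the empty-vector ratio, then (F_variant − 1)/(F_wild-type − 1). Let replicate variation in the deletion set the inactive range, and keep the two scores separate. Label variants active on both, context-dependent, or inactive in these assays. Check protein abundance, and credit the microsatellite only when its removal lowers induction.

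Nobody knows how common the context-dependent class is, so your screen must establish that. Take representatives of all three classes into knockdown and rescue, compare their RNA sequencing profiles with wild-type rescue, and assay colony formation separately.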